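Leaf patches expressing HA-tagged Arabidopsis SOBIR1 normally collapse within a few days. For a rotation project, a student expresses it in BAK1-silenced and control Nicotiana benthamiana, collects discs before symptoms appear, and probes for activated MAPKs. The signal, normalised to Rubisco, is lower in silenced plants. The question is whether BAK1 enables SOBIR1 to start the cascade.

Approximate the output as Y = R × A, where R is receptor abundance and A is activity per receptor. The silenced-to-control ratio is then Ys/Yc = (Rs/Rc) × (As/Ac). Rubisco corrects loading but leaves both factors unknown.

Inferring lower A requires knowing that R has not fallen enough to explain the result. The greater accumulation of kinase-dead SOBIR1 offers no assurance, because a partner can support accumulation without catalysis. Expect BAK1 silencing to lower R. Check by immunoprecipitating from equal total protein about 40 hours after infiltration with P19.

To isolate A, hold R constant. Supply unsilenced leaves with SOBIR1 plus a neutral construct, wild-type BAK1, or the untagged competitors D416N or C408Y, tuning inocula to equalise receptor. Stain the immunoprecipitates on a gel with Pro-Q Diamond, then Sypro Ruby. Both signals scale with R, so Pro-Q/Sypro cancels it and leaves phosphorylation per receptor. Set the neutral treatment to 100% and judge background from kinase-dead SOBIR1. A smaller quotient and less death than with wild-type BAK1 support dependence on functional BAK1, without demonstrating direct phosphate transfer.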